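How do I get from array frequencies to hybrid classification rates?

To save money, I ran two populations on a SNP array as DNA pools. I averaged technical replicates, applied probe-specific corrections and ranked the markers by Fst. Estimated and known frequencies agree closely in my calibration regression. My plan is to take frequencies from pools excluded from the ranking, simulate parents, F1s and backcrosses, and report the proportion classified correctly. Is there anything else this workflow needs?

Yes, it needs an allowance for pooling, which can make populations look further apart than they are and so overstate power. Your excluded pools carry the same measurement bias.

Even an r² above 0.99 can conceal errors of several percentage points, particularly in a regression through the origin. Such scatter adds approximately its variance divided by between-population heterozygosity to Fst. Another likely contribution comes from rare shared alleles being scored as absent. A relative excess of around a tenth is plausible, but the evidence is narrow, so find your own figure.

1. **Measure the excess.** Run some samples both singly and pooled, ideally independent of those used to calibrate probes. Compute Fst from each version against a common comparison population, for the whole genome and for your panel.

2. **Soften apparent fixation.** Substitute ε for pooled zeros and 1 − ε for pooled ones. Base ε on how common the supposedly absent alleles are in the individual genotypes. A reasonable first choice is 0.025.

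3. **Narrow the gap.** Given each resulting frequency f, generate values from Beta(kf, k(1 − f)), beginning at k = 200. Accept the first that is closer than f to the other parent population's frequency. The direction matters, because ordinary two-sided resampling piles on more noise. Treat every wholly or partly pooled population, and leave fully individually typed ones alone.

4. **Verify the effect.** Panel Fst between your simulated parents should fall, sensibly by no less than the panel excess from step 1. A smaller k gives a bigger shift. Once satisfied, run your hybrid classification.

5. **Handle marker selection separately.** Repeat the exercise using populations that contributed nothing to the ranking.

This procedure aims to err on the cautious side, so its frequencies are not unbiased estimates. Its support comes from simulated hybrids only. Degraded DNA may behave worse, and it has not been established for pooled sequencing.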